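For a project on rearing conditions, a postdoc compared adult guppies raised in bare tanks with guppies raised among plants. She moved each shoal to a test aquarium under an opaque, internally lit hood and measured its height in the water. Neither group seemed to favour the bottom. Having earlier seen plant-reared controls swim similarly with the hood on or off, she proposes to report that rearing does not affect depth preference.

The earlier hood check left out the fish that matter most. Controls can be indifferent to cover while a sensitive group dives only when exposed. In mutant zebrafish, enclosure can remove even an extreme bottom preference, and can reveal a surface preference in other lines. The evidence comes from one laboratory and does not cover guppies or rearing, so masking here is a possibility to test.

She should cross both rearing groups with two conditions: under the hood, and uncovered on a table with a broad view of the room. The aquarium and fill level should stay fixed, with brightness matched as far as possible. Each shoal should be new to the test, or the order should be counterbalanced.

After five minutes of acclimatisation, she should film ten minutes side-on and score all three depth bands. Using shoal averages, she can estimate bare-reared minus plant-reared under each condition and test whether those differences are equal. Until the intervals exclude a meaningful effect in both, her observation applies only to guppies under a hood.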